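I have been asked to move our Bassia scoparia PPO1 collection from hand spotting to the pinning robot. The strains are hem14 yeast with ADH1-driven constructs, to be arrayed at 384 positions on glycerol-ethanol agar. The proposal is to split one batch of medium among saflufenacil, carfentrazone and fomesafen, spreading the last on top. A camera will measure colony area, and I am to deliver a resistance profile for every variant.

What would a large colony tell me? Nothing about resistance, unless wild type on the same plate stays small. The robot does not change that.

So the single batch has to go. Saflufenacil holds this yeast back more at pH 3 than at pH 6, possibly through better entry of the uncharged acid. Carfentrazone is stronger at pH 6. A common medium risks flattening one herbicide's whole profile.

I need a pilot with wild type, known resistant variants and empty vector, pinned at the density I will really use. From 100 mM DMSO stocks, 5 mL per liter gives 500 µM saflufenacil for the pH 3 agar, and 1 mL per liter gives 100 µM carfentrazone for the pH 6 agar. Each needs a matching solvent plate. Those doses are hundreds of times the enzyme IC50s, and less might do.

Fomesafen spread on top leaves wild type growing at both pH values, even at 500 µM, although it inhibits the enzyme strongly. I will fill that column from enzyme assays, and pin the collection on the other two once the pilot shows wild type suppressed.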